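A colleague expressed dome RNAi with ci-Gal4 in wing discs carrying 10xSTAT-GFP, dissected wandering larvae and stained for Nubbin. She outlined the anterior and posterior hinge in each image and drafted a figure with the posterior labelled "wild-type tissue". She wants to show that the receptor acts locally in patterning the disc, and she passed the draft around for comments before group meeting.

Using the untargeted half as wild type is customary, but here that half is probably overstimulated. JAK/STAT normally curbs upd expression. Removing Dome or Stat92E anteriorly yields surplus Upd ligand, which raises posterior signalling and can turn prospective notum into wing.

She should normalize both regions to matching regions of driver-only discs and inspect the posterior for ectopic Nubbin and reduced mirror. For her claim about local action, she should repeat the cross with Dome lacking its intracellular domain. It may inhibit less strongly, but it captures Upd and so spares the neighbours.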